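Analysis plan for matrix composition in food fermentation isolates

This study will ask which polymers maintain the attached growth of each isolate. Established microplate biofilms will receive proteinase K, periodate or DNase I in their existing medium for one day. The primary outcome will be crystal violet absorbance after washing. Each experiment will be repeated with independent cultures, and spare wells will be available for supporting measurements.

All tests will be two-sided, and increases will be retained in the data. Scoring only removal would conceal that protease and periodate can raise staining, possibly by leaving a looser attached layer that binds more dye. DNase will be assessed regardless of salinity or biofilm age, since neither excludes a digestible DNA scaffold. Support for these patterns is limited, so isolates will be analyzed separately.

For each culture, we will compute R = (treated absorbance − its blank) / (buffer control absorbance − its blank). Blanks will be cell-free, and controls will contain every buffer ingredient, including detergent.

A confidence interval wholly below one will support a role for the target in accumulating or retaining biomass. Ratios near one will remain inconclusive until reagent activity in that medium is confirmed. Ratios above one will prompt confocal imaging of spare wells. Unchanged or reduced biovolume will indicate altered dye binding, whereas increased biovolume will indicate growth or improved retention.

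Wells stained at dosing will reveal whether controls kept developing, and photographs taken before dye extraction will document coverage.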